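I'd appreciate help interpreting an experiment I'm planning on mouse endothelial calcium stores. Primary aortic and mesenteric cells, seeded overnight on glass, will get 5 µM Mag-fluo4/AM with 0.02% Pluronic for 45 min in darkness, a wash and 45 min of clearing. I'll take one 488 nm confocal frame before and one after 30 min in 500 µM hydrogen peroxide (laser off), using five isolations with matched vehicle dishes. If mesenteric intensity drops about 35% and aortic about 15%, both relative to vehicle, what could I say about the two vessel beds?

Mag-fluo4 is a low-affinity calcium indicator. After loading and clearing, its calcium-dependent signal comes mainly from compartments where calcium is high, chiefly the endoplasmic reticulum. A fall in intensity is therefore the expected sign of calcium leaving the stores.

With a before-and-after measurement, I would ask whether the dye had simply faded. Photobleaching requires light, however, and you take only two frames with the laser off between them, so it should be very small. Any bleaching from those frames, along with ordinary dye leakage during the wait, also occurs in the matched vehicle dishes. Your percentages are already relative to those dishes, so this loss is accounted for, even if the two cell types retain dye differently. Fading cannot reasonably explain either drop or the 20-point gap between them.

To analyse it, subtract background, calculate the after-to-before ratio for each dish, and divide by the ratio for its matched vehicle. Then compare aortic with mesenteric values using the five isolations as your replicates, paired if both vessels came from the same animals. Test the difference between beds directly and give its confidence interval. Report the percentages as changes in fluorescence, because the dye's response is not linear with calcium concentration over the range found in stores.

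Provided the gap is consistent across isolations, you could say that 30 minutes in 500 µM hydrogen peroxide lowers the stored-calcium signal in endothelial cells from both beds, and that the mesenteric cells are more affected, losing about 35% against 15% in aortic cells. That supports greater susceptibility of mesenteric endothelial calcium stores to depletion by peroxide under these conditions.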